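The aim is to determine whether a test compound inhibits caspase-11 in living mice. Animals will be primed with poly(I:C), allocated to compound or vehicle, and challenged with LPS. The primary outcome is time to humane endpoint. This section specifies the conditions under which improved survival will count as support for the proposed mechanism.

Even after poly(I:C), death from moderate LPS doses can require TLR4, so a challenge sparing most *Casp11*−/− mice may let TLR4 blockers pass. We will therefore use the lowest dose that reliably brings primed *Tlr4*−/− mice to endpoint while *Casp11*−/− mice retain an advantage. Piloting will start near 25 mg/kg in PBS, a provisional figure from one colony. We will plan for only about a quarter surviving and will not reduce the dose to improve that. Support requires protection in *Tlr4*−/− mice too, assessed by log-rank test with follow-up beyond 48 hours.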